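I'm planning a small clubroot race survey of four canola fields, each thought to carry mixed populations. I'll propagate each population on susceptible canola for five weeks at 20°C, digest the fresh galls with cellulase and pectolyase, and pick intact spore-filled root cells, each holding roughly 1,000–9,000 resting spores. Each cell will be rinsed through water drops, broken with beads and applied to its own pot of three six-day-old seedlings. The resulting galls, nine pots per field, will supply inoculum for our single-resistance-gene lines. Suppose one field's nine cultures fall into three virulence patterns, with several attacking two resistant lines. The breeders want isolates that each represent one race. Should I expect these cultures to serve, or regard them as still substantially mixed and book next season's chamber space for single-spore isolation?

Thousands of spores per pot sounds like a bulk inoculum, but what matters is how many founders produced them. A whole gall collects many independent infections. The spores within one cell arise by cleavage of a plasmodium that multiplied there, so they probably descend from one or very few founders. Picking a cell should therefore remove most of the field's diversity.

Spores carried over from the digest could undo that, but rinsing intact cells should leave them greatly outnumbered. Three seedlings per pot add no new pathogen genotypes, because all receive the same cell's contents. Propagation on susceptible canola could shift race frequencies, which affects how well nine cultures represent a field but not the purity of each.

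The remaining difference from a single-spore isolate is that a cell could contain more than one plasmodium, or nuclei that fuse and segregate before spores form. Strict clonality is therefore not assured. Yet the supposed results give no sign of substantial mixing. If every cell carried a broad sample of the field population, the nine cultures would tend to share one combined virulence pattern. Three patterns suggest that the method separates types, although they do not prove each culture pure. Nor does attack on two resistant lines imply two races, since one genotype can overcome both genes.

Those doubly virulent cultures are the ones in which a mixture would mislead breeders, and they are easily checked. Spores recovered from galls on each resistant line can be inoculated onto the other. A single race should keep both virulences, whereas a mixture of two specialists should tend to separate.

The cultures can be expected to serve as working race isolates, with moderate confidence. Label them as derived from single cells, run that reciprocal passage on the doubly virulent ones before release, and do not book next season's chamber space for single-spore isolation.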